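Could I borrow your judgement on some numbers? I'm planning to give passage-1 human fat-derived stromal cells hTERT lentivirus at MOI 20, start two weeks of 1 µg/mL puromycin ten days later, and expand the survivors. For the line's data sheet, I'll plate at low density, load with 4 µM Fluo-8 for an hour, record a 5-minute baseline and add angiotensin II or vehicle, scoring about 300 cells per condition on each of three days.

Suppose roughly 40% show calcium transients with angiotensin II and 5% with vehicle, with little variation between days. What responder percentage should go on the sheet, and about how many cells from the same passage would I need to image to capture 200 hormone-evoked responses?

I'll follow the cells from the starting culture to the final count. Transduction, puromycin and expansion each retain only part of the original population, and hTERT or prolonged culture could change angiotensin receptor expression. The survivors might therefore respond quite differently from primary cells. That would matter if the sheet claimed to describe primary cells, but it describes this line, and both the measurement and the planned imaging use the line at the same passage. Even a large shift during immortalization would leave these numbers valid.

Next, the response has to become a visible transient. Poor dye loading or a very small calcium rise could leave some responders uncounted. However, an hour with 4 µM Fluo-8 is ordinary loading, the days agree, and any such losses are already included in the yield under this protocol. Low plating density also limits signals spreading from responding cells to their neighbours.

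Finally, some counted transients would have occurred without hormone, through spontaneous activity or the disturbance of adding liquid. The vehicle puts that at 5%, so the excess due to angiotensin II is 35% of all cells. If I assume that background activity occurs independently of hormone responsiveness, I get 35/95, or about 37%, which is too small a difference to affect planning.

I would put about 35% net responders on the sheet, stating the 40% with angiotensin II and 5% with vehicle, along with the passage, hormone concentration and scoring threshold. For 200 hormone-evoked responses, I get 200/0.35, or about 570 cells. Those should give roughly 230 cells with transients, of which about 30 represent background, though I couldn't identify which ones individually. Since 570 reaches the target only on average, I would image about 650 for a comfortable margin.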